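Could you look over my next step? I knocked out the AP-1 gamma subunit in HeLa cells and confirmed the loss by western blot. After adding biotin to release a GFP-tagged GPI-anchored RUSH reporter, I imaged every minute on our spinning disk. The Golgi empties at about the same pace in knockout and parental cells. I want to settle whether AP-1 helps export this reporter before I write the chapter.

Repeat the comparison with and without nocodazole before ruling AP-1 out. Microtubule-dependent tubules can drain a knockout Golgi at normal speed even though sorting has failed.

Apply 10 µM nocodazole four hours before biotin and keep it present. Check that stacks scatter and parental cells still export. Image for two hours, masking all stacks with a Golgi marker, and assess arrival separately. Fit F(t) = A·exp(−t/τ) + C from each peak, then compare τ(knockout)/τ(parental) across independent experiments. A ratio near one without drug that rises toward two with it would suggest a hidden bypass.

Next, examine carriers in untreated cells. Look for extra tubules, and co-release VSVG, which normally travels separately. Shared tubules suggest failed sorting, although the evidence for such mixing is still thin, so score plenty of cells. Use Rab11 and high-resolution imaging to see whether retained reporter sits in recycling endosomes attached to the stacks.

A defect in nocodazole establishes a role in microtubule-independent export. It does not measure AP-1's share of normal traffic.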